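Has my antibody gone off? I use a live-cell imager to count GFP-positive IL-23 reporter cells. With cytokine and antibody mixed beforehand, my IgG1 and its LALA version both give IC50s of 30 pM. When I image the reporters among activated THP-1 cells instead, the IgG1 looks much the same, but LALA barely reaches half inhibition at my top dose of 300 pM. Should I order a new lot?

Curves like these can arise with perfectly good antibody when the cytokine source moves into the well. Premixed antibody binds before the receptor gets a chance. Among secreting cells, it must keep intercepting concentrated local supplies, which appears to cost about tenfold in potency. Wild-type IgG1 offsets that cost by attaching to CD64 on the producers, so it looks unchanged. LALA shows the full cost. Counting fluorescent cells doesn't alter any of this.

Before reordering, premix both stocks with conditioned medium and image the response. If both remain near 30 pM, the lot is fine. Then budget for about 30 pM with IgG1 and 150-600 pM with LALA in mixed wells. Your most useful change is raising the top dose to 60 nM, in a twelve-point threefold series.

Give the THP-1 cells 10 ng/mL IFNγ overnight and check that they express CD64. Start at 250,000 per well with 20,000 reporters in a 96-well imaging plate, making sure you can still segment the reporters. Dose antibody and 8 µg/mL R848 simultaneously. Choose your analysis frame from the peak in wells without antibody. Look around 16 hours, though GFP may lag.

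Use four-parameter fits that reach top and bottom plateaus, and take the geometric mean IC50 across experiments. Show each co-culture/baseline ratio together with LALA/IgG1.

To establish the cause, make reciprocal Fc swaps if you can, which should affect only the mixed wells. Run cytokine qPCR to look for altered production, and add a CD64 blocker, which should make IgG1 behave more like LALA.

Those controls are worthwhile because the explanation is inferred and support beyond IL-23 and THP-1 cells is lacking. Don't count on the gap with Fc-receptor-negative producers or when human IgG competes for CD64, and don't read it as a clinical advantage.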